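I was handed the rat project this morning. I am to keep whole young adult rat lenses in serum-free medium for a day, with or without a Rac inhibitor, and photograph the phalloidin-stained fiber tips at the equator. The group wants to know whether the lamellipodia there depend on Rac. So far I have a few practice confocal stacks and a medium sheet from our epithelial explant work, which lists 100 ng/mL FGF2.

A rushed experiment could say that the inhibitor does nothing, simply because FGF2 had already removed the lamellipodia from my controls. That sheet was written for differentiation. Whole mouse lenses need only about 1 ng/mL, and 5–25 ng/mL already dampens protrusions further and tightens packing.

Those figures are not established for rats, so I will first test 0, 0.5, 1 and 5 ng/mL against immediately fixed rat lenses, lining up images at the fulcrum. I will take the dose that best preserves both packing and lamellipodia, then find a nontoxic inhibitor concentration in that medium.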